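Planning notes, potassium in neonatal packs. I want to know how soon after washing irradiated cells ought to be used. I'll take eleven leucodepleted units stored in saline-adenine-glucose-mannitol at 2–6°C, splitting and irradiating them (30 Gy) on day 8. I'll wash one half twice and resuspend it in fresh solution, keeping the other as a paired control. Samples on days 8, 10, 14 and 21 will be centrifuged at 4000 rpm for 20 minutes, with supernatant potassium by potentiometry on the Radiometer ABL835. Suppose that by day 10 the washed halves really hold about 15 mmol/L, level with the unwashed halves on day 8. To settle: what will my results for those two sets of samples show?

I start from what a blood gas analyser was built for, which is whole blood and plasma. Its direct electrode senses potassium activity in the water phase and converts that to concentration, assuming a plasma-like ionic strength and a predictable potential at the reference junction. So I need to know whether my supernatants share those properties.

The additive contains about 150 mmol/L sodium chloride, and its glucose, mannitol and adenine add almost nothing to the ionic strength. The activity coefficient should therefore be close to that in plasma. My washed supernatant has almost no protein or bicarbonate, while the unwashed one retains a little plasma, but both are mostly the same saline. With no dilution step, protein displacement hardly affects the comparison, and a valinomycin membrane tolerates the mild acidity of storage. I would roughly estimate a few percent of bias from the junction and matrix, mostly shared, which amounts to less than about 1 mmol/L. It would take several mmol/L of differential error to change my conclusion.

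The method also relies on the sample lying within its measuring range. Although 15 mmol/L is far above normal plasma, it is below this analyser's ceiling of about 25 mmol/L, so these two sets should be readable neat. Irradiated cells leak quickly, however, and the unwashed halves may pass that ceiling by day 10, with both arms likely to do so later. I will confirm the configured range and validate a dilution in potassium-free saline or additive for those samples.

I expect both the day 10 washed halves and the day 8 unwashed halves to read about 15 mmol/L, with no meaningful difference between them. That agreement will be real, showing that washed, irradiated cells return to the pre-wash potassium concentration in about two days. If I want a substantially lower level, I should use them sooner, ideally within about a day.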